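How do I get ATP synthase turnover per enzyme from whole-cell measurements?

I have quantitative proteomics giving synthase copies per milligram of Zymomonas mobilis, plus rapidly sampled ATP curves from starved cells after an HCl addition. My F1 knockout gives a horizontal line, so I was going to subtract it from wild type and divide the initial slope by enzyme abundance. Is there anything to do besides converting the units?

Yes, you need to validate the numerator. A starved F1 knockout can be poor at making ATP even by substrate-level phosphorylation. Its horizontal line may therefore hide a background that wild type has, and any ATP wrongly assigned to the synthase inflates your turnover number. An FO knockout can metabolize normally and still show an acid response, despite having no proton channel. Neither effect is well documented or understood, but a parallel glucose pulse will tell you which mutant you can use.

Get both knockouts and make sure no wild-type copies persist in this polyploid organism. Culture them beside wild type, around pH 6 and with the same aeration. Starve everything for roughly three hours at 30 °C, using 100 mM potassium phosphate at pH 6.9 with 2 mM magnesium sulfate.

Resuspend in 10 mM phosphate and make three aliquots of each batch. One gets enough HCl to lower the pH by 3.5 units, as determined by titration, one gets a mock addition, and one gets glucose to 5 mM. Work in ATP per biomass, showing fold changes alongside, and compute:

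R(t) = [ATP(t) − ATP(0)]pulse − [ATP(t) − ATP(0)]mock.

Now comes the deciding step. Compare the glucose responses, and set aside any knockout that lags well behind wild type. Good plate counts do not rescue it. With a knockout that keeps up, use the acid curves:

Apparent turnover = initial slope of [R(wild type) − R(knockout)] / synthase per biomass.

Express both ATP and enzyme in moles. Call this a provisional net rate, since cells also consume ATP, and show the knockout's leftover rise as unexplained. If neither knockout keeps up, don't quote a turnover.

Finally, assay washed membranes for ATP hydrolysis, including wild type after 30 minutes in 100 µM DCCD. Substantial activity can survive FO deletion, but that indicates active F1 and does not prove it makes ATP.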